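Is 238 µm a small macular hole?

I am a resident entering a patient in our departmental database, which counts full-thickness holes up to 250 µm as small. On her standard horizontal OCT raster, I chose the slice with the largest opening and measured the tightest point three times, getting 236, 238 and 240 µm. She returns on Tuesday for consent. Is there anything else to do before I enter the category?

Rescan her on Tuesday, because it is more likely medium. Size means the tightest gap along the hole's widest meridian, and only about a quarter of the time is that near horizontal. Standard rasters fall short by roughly 50 µm on average, and your three readings all share the same direction.

Center about 24 radial sections on the hole, pick the widest in the 1:1 µm view, and measure its waist parallel to the pigment epithelium. Enter that unadjusted. If you cannot rescan, write "238 µm, horizontal raster, probably medium," since the shortfall varies considerably between eyes.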